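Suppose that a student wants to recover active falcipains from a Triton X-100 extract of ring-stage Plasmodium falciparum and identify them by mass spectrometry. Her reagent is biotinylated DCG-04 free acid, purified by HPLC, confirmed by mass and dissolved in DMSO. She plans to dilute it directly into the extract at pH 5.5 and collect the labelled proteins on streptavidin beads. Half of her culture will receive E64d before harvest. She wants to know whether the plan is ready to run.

**Question 1. Does her probe need any preparation beyond dilution?**

No. Extra preparation is called for when the standard Cy5-DCG-04, an ethyl ester, is used in ring-stage Triton extracts. That reagent labels a number of proteins, of which just a few are active cysteine proteases, and an hour in 10 mM NaOH and 10% DMSO improves its specificity. The likely reason is hydrolysis of the ester, although the base might instead destroy a reactive impurity. Her reagent is already the free acid and has been purified, so neither explanation gives her a reason to add NaOH. Purified biotinylated DCG-04 acid captures falcipains 1, 2 and 3 from ring-stage extracts.

**Question 2. How should she carry out the pulldown?**

She should treat half of the culture with E64d and half with solvent, then harvest and wash the parasites. Next, she extracts both samples with Triton X-100, clears them by centrifugation and matches their protein content. She adds the same amount of probe, straight from its stock, to each and labels them at pH 5.5. After removing free probe, which would compete for the beads, she binds each sample to an equal quantity of streptavidin resin and washes both alike. Finally, she elutes the proteins, runs them in adjacent SDS-PAGE lanes and submits matching gel regions from both lanes for identification.

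**Question 3. Which of the recovered proteins should she report as active cysteine proteases?**

She should report those that are recovered from the solvent-treated parasites and lost after E64d. The inhibitor occupies the active site and prevents the probe from attaching, so it eliminates the falcipain bands. Proteins can also stick to beads without any help from the probe, and these will turn up in both samples. Her plan already includes the control that separates the two groups, so she should run it as written, with no base treatment.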